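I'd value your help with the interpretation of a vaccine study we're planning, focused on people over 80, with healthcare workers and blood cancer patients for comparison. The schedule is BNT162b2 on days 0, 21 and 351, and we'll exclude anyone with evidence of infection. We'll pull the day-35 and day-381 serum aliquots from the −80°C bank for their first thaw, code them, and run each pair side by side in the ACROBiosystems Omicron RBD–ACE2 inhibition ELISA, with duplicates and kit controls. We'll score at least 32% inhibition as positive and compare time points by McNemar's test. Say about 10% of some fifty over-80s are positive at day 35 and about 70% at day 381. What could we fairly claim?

The day-35 sera will have spent almost a year longer in the freezer than their partners, and any decay would exaggerate the rise. However, IgG is stable for years at −80°C, and these aliquots are on their first thaw, so storage cannot plausibly account for a change from 10% to 70%. Running coded pairs side by side also takes care of plate and reader bias.

With fifty people, you would go from about five positives to thirty-five. Even the least favourable pairing, with thirty-five gains and five losses, gives a McNemar p value well below 0.001. The 95% interval around 70% is roughly 56 to 81%.

You could fairly claim that, among over-80s without evidence of infection, Omicron RBD–ACE2 blocking activity was uncommon two weeks after dose two and present in most a month after dose three, a rise of about 60 percentage points. Describe it as surrogate neutralisation, since the 32% cut-off defines assay positivity and is not a threshold for clinical protection.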